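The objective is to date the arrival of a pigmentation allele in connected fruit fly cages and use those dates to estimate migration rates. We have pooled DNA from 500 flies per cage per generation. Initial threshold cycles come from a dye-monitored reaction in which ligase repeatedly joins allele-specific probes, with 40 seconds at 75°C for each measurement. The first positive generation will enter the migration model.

Taken at face value, first positives could date arrival too late and understate migration. False ligation probably continues during measurement, despite exceeding probe melting temperatures, and ten avoidable seconds can make the lowest detectable frequency about three times higher.

We will rerun early generations with the shortest stable read and one lower-melting probe on each strand (65–67°C versus 69–70°C). Since the benefit is uncertain for this SNP, standards and 25 allele-free samples will accompany both timings. Positives must cross three standard deviations before the allele-free mean. The model will treat negatives as below the corresponding frequency, rather than zero.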